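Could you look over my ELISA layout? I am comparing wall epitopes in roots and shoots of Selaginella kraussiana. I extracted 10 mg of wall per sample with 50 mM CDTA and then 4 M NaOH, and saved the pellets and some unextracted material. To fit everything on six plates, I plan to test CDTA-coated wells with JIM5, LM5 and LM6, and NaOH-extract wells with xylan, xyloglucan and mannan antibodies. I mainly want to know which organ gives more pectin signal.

That layout could tell you that both organs are poor in pectin, and rank them on a small, unrepresentative part of the signal. Spikemoss homogalacturonan, galactan and arabinan epitopes come out chiefly in NaOH, whether you read them on plates or arrays. Support is firmest for a single species, so confirm the split in your organs.

1. Move all the pectin antibodies to the NaOH extracts, neutralized before coating. This change matters most. Use the remaining space for matching CDTA wells.

2. Include JIM5 in that move. Although alkali removes the esters it favors, it can still recognize homogalacturonan extracted with 4 M NaOH. Its performance after alkali varies among labs, so add LM19 for unesterified homogalacturonan. Strong LM19 with weak JIM5 means JIM5 alone would under-report the polymer. Neither reveals native esterification in these wells.

3. Leave the hemicellulose antibodies on NaOH, where nearly all their spikemoss signal lies. For any organ not previously tested, first run a small pilot of the whole panel on both extracts.

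4. Run dilutions, subtract blanks and choose unsaturated readings that represent equal starting wall mass. For each antibody and organ, calculate NaOH signal / (CDTA signal + NaOH signal). Stop testing an extract only if its contribution stays negligible across replicates. This ratio describes signal and is not a fraction of pectin mass. Compare the organs antibody by antibody within each extract.

5. Check surprising positives by pretreating coated wells with increasing doses of the matching enzyme, such as galactanase for LM5. Genuine binding should fall relative to buffer-only wells.

6. Before describing either organ as low in pectin, analyze sugars in the unextracted wall, both extracts and the pellet. Even day-long extractions can leave much behind, so longer incubation is no remedy. Immunolabeling root and shoot sections can expose pectin that never reached your wells.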